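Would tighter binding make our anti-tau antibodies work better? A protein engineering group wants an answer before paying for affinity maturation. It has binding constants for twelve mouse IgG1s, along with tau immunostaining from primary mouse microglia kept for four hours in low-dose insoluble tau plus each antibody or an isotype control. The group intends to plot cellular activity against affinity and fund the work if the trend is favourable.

Cellular tau at fixation equals what entered minus what was degraded. As a simple model, let tau enter at a constant rate u and decay with rate constant k. Then dT/dt = u − kT, giving T = (u/k)(1 − exp(−kt)).

T tracks uptake alone only when kt is small, which even an early endpoint cannot guarantee. Later it approaches u/k. Fcγ receptor engagement raises k, so T can fall to around half of control despite brisk entry. Without engagement, entry continues but clearance is poor, and T can roughly double. Using brightness as activity could therefore reverse the slope against affinity, and the funding decision with it.

Take S, the above-background spot area per viable cell, as a proxy for T. Within each preparation, compute R = S(antibody)/S(isotype), and plot 1 − R against affinity at matched doses.

One endpoint cannot separate u from k, and masking also lowers S. Since support for this direction comes from one culture system, verify that effectorless versions restore staining before trusting the trend.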